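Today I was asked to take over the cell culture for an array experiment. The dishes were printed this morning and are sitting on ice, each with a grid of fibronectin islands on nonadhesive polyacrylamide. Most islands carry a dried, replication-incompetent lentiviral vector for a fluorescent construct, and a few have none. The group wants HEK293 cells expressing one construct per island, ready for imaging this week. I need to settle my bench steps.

What could put a construct in the wrong place? I first picture particles diffusing everywhere once wet, which would argue for a prewash. That picture assumes they float free, though, and they seem mainly to remain on the surface. Moving liquid is the bigger worry, because rinsing before or just after seeding can worsen cross-contamination. Dislodged vector or cells would explain that, although the explanation is unproven.

My plan is therefore short. This afternoon, the first liquid to touch the arrays will be the cell suspension, added slowly in complete medium for about 40% coverage. The dishes get half an hour of stillness at room temperature and then a steady trip to 37 °C and 5% CO₂. I will aspirate nothing, because the background already restricts growth.

I will book the microscope for two or three days from now and count what proportion of cells glow on the empty islands. If it is high, I will review handling and overgrowth first. The evidence is only qualitative, so washing a spare dish would be a useful check.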